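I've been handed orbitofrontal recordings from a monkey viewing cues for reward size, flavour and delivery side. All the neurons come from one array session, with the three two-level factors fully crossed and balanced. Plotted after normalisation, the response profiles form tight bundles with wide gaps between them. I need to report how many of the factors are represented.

A hasty count from peak agreement between clusters and variables can omit real signals when correlated candidates or pooled sessions blur groups together. Here, though, the factors are uncorrelated, nothing is pooled and the bundles are distinct, so I have no reason to expect merging. I'll run spherical k-means across cluster counts, assign responses to their nearest signed variable for each subset, and compare the partitions by adjusted mutual information. Provided the maximum survives jackknifing, I'll report its subset and count as they stand.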